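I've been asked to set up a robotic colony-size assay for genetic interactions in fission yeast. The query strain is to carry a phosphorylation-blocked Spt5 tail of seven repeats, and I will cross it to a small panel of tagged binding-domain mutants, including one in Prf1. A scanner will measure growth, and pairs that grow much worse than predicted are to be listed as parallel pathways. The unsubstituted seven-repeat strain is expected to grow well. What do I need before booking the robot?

My query has two changes in it, the substitutions and the loss of eleven repeats, so each cross would yield a triple mutant. In the ade6 trans-silencing assay, that shortening makes T1A and tagged Prf1-R227A strongly synergistic, while at eighteen repeats the double looks like the singles. I can't assume the same for growth or for other partners, but I need to check. A healthy short-tail control won't settle it, since that control looks normal in the silencing assay as well.

I need an eighteen-repeat T1A query, synthesized and integrated at the spt5 locus. I'll cross the panel to four tails: short and native, each with and without substitutions. Every plate will carry wild type and the relevant singles, and each tagged wild-type partner will go with each tail so that I can recognize tag effects.

I'll score each double against the product of its singles' relative fitnesses, using replicates to estimate uncertainty. The short, unsubstituted crosses will reveal whether shortening is enough to produce an interaction. I'm ordering the full-length query first, and interactions confined to the short tail will stay off the parallel-pathway list.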